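When you assay hydrogenase in a cleared cell extract, you might expect an anaerobic chamber to be enough to sustain the reaction. With the Hox hydrogenase of Synechocystis PCC6803, it isn't. Even without air exposure, net hydrogen-driven benzyl viologen reduction stops after about 30 minutes.

Desalt the extract into anoxic buffer, then add 2.5 mM reduced glutathione (GSH). Desalting alone raises the rate, but the reaction still fades after about 100 minutes. Together, the two steps roughly double the maximal rate and keep the reaction going beyond two hours. Allow for about fivefold dilution on the column. You can substitute 2.5 mM cysteine or 1.25 mM DTT, which work as well as GSH in extract kept away from air.

Keep excluding oxygen, because a few seconds in air cuts the initial rate by about 90%, with or without GSH. With GSH, the rate recovers over about two anoxic hours to between a quarter and a half of the unexposed maximum, depending on the preparation. Without added thiol, almost no activity remains by then. Raise GSH to 10 mM only for air-exposed extract. This roughly doubles recovery of the maximal rate, though it doesn't improve the rate at 120–150 minutes. In unexposed extract, it lengthens the lag and slightly lowers the maximum.

Make sure the glutathione is reduced. The oxidized form, at 1.25 mM, lowers the maximal rate by about a quarter and leaves almost no activity after air exposure.

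The cause isn't established. Desalting may remove small inhibitors or residual oxygen, while thiols may lower the redox potential or scavenge oxygen at the active site. However, the extract also reoxidizes the dye, so a flat trace need not mean inactive enzyme, and part of the gain could come from suppressing that reaction. The recipe improves this assay either way.

The benefit holds for extracts of nitrogen-limited cells assayed with 1 mM benzyl viologen in 50 mM phosphate and 10% glycerol, at pH 6.8 and 30 °C, under about 3.6% H₂. It isn't established for purified enzyme, hydrogen production, other species or assays under pure H₂. Nor is an advantage over NADH or dithionite activation, which remains a reasonable choice if it already works for you.

To decide for your system, assay one extract with and without desalting, each with and without 2.5 mM GSH. Run them at equal protein for 200 minutes, beside your usual activation and a thiol-only blank. Subtract matched hydrogen-free blanks, since NADH and dithionite can drive dye reduction without hydrogen. Adopt both steps if the combination wins, use just one if it does as well alone, and keep your usual method if it matches or beats them.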